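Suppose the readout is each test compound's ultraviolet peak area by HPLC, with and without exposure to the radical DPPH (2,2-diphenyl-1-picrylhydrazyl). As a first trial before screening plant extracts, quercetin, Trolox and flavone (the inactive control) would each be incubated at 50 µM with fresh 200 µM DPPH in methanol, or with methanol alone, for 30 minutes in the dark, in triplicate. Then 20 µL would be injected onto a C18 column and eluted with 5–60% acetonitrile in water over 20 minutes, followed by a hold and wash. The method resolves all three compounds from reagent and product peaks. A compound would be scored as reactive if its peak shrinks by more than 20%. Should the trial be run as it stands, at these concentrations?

Let's start in the vial and see whether there's enough radical. You have four DPPH per test molecule. Trolox uses about two, so it should be almost entirely consumed. Quercetin can use more as its products react further, but a 20% drop means losing only 10 µM, and even at six radicals apiece that takes just 60 of your 200 µM. Both react readily within half an hour, while flavone has no phenolic hydroxyl to donate from and should stay put.

Could the oxidised material turn back into parent before it reaches the detector? Quercetin forms quinone-type products that add methanol or water, and oxidised Trolox goes on to a quinone. Solvent addition can reverse, but restoring the parent takes a reduction, and you describe no reducing quench or eluent. Disproportionation of the intermediate radicals returns some parent, but excess DPPH would oxidise it again. You would need 80% of the original peak to remain to miss either compound.

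What about losses unrelated to DPPH? Air oxidation or sticking to surfaces would also occur in the methanol-only samples, which are your reference. Injecting 20 µL of methanol into a mostly aqueous eluent can distort early peaks, but these compounds are well retained at 5% acetonitrile and should refocus. Without acid, quercetin and Trolox may tail, but you're comparing areas under identical conditions, and the method already separates them from reagent and product peaks. The hold and wash are there to clear the more hydrophobic material between runs.

At the detector, each control injection delivers 1 nmol, roughly 220 to 300 ng, which is comfortable for ultraviolet measurement. Ordinary injection scatter of a few percent is far below your threshold, especially in triplicate.

I'd expect the quercetin and Trolox peaks to shrink far more than 20% and flavone's to hold steady. Run the trial as it stands, at these concentrations.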